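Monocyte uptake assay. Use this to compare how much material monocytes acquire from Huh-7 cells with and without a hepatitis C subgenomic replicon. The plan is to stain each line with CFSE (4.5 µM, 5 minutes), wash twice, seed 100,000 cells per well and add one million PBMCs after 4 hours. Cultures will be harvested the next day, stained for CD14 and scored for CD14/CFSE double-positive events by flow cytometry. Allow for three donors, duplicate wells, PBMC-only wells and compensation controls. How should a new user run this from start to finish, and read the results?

Overnight, a monocyte settles, touches hepatoma cells, ingests material and adheres. It could remain attached to a Huh-7 cell at harvest, but such pairs are much larger and brighter than monocytes containing fragments. After EDTA treatment and singlet gating, too few should remain to drive the comparison. Activated monocytes may also grip the plastic, so both floating and attached cells need collecting. Meanwhile, freshly stained Huh-7 cells release some dye, though washing and a medium change should make this minor.

Stain both lines identically in protein-free buffer with 4.5 µM CFSE for 5 minutes, quench with serum-containing medium and wash twice. Seed 100,000 cells per well without selection antibiotic. After 4 hours, gently replace the medium and add one million PBMCs, using duplicates and PBMC-only wells for each of the three donors. Next day, pool the supernatant with cells lifted in cold PBS-EDTA, block Fc receptors, and stain for CD14 and viability.

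Apply compensation, then gate live, single, monocyte-sized CD14-positive cells. Set the CFSE threshold with PBMC-only wells and check that both Huh-7 lines are similarly bright. Report the percentage of monocytes that are CFSE-positive and their fluorescence intensity, averaging duplicates and comparing within donors. Consistently higher values with the replicon indicate greater acquisition of Huh-7 material, although imaging is needed to prove internalisation.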